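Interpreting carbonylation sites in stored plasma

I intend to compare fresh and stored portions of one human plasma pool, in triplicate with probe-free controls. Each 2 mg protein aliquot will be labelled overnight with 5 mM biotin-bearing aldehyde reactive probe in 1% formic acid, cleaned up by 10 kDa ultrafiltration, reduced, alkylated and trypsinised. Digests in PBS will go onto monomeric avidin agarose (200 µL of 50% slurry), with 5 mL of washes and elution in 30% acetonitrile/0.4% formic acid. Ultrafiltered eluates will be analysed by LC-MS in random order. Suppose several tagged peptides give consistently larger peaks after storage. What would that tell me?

I am comparing each tagged peptide with itself in the same plasma pool, so its ionisation efficiency and avidin affinity should largely cancel. What I need to find is something that differs between the portions besides their carbonyl content.

I first wonder whether the great excess of unlabelled peptides from 2 mg of protein could hinder capture or suppress ionisation. It could lower signals, but both portions carry the same load and nearly the same background, and 5 mL of washing is about fifty bed volumes. To produce this result, the losses would have to be consistently greater in the fresh portions, which seems unlikely. Leftover free probe could compete for avidin too, but with identical cleanup I would expect scatter or a broad shift, rather than reproducible increases in particular peptides.

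Next I consider whether overnight incubation in acid creates or destroys reactive groups. It may, so I would not treat the fresh signal as the exact level in circulating blood. Both portions get the same treatment, though, so a consistent difference still points to something that changed in storage, provided labelling and subsequent handling are matched.

Finally, I ask what the tag identifies. The probe reacts with aldehydes and ketones, including those from direct oxidation, lipid-derived adducts and glycation. Probe-free controls cannot distinguish these origins, but modification masses and fragment spectra can help. This limits what I can say about mechanism without undoing the comparison.

I would conclude that storage increased the probe-reactive carbonyl forms of those peptides in this pool, making them candidate markers of storage damage. I would confirm the tag and site by MS/MS, check their absence from the probe-free controls, and assign each modification before calling it oxidation. The peak ratios give relative increases, but not the fraction of each site modified or the change in total plasma carbonyls.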